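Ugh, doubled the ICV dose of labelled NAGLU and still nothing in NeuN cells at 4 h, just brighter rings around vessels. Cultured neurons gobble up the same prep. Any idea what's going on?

My best bet is that 4 h is too early. ICV enzyme travels quickly along perivascular spaces but can take a couple of days to become detectable in neurons. Brighter rings at double the dose fit that, and cultured neurons have no tissue in the way, so I'd stop raising the dose.

1. The enzyme hasn't arrived yet, or access is limited. Perivascular cells get first pick, so return to the original dose and look at 48 h, starting near the ventricle and in hippocampus. NAGLU's timing is uncertain, so add a group at 72 to 96 h.
2. Neuronal signal is too faint. Exposing for bright vessels hides small puncta, and a NeuN mask can miss cytoplasm. Let the vessels saturate, outline somata with fluorescent Nissl, and amplify with an antibody against NAGLU or the label, alongside vehicle controls.
3. The prep has little M6P, as is common with recombinant NAGLU. Long, concentrated incubations can disguise that, so repeat the culture uptake at low nanomolar concentrations with and without 5 mM M6P, which should block it.

Start with amplified staining on spare sections, adding LAMP1 and CD206 to see whether perivascular macrophages hold the enzyme. If neurons are still blank at 72 to 96 h, inject about 1 µl directly into hippocampus. Uptake beyond the needle track points to access, while none suggests poor targeting, making IGF2-tagged NAGLU the sensible fallback.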